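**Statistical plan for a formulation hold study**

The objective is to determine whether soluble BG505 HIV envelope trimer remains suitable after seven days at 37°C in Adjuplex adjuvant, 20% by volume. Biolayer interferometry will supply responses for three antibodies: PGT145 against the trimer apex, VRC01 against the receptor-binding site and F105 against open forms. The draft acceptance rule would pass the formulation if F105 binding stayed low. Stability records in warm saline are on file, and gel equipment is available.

A quick pass based on low F105 binding would approve lost antigen, because that signal can stay absent while trimer disappears. BG505 endures a week in warm saline, but in Adjuplex at 37°C its apex and receptor-site binding become undetectable within three days, and its native-gel band within five.

We will therefore sample saline and formulation after mixing and on days 1, 3 and 7, adding native gels. PGT145 and VRC01 retention will each equal 100 × response / that preparation's adjuvant-free starting response, within the linear range. Neither will be divided by the other. F105 will be reported directly.

Since ISCOMATRIX adjuvant preserves only about half the binding, we will include cross-linked trimer, which lasts the week in either adjuvant. Protein at 0.5 mg/mL will receive 5 mM glutaraldehyde for five minutes at room temperature, then 50 mM glycine (pH 7.5), F105-column depletion and size exclusion. Treatment can reduce binding, so we will remeasure it.

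A reviewer asks, "Does anyone know why Adjuplex does this?"

The mechanism is unresolved, and could be breakdown or aggregation. Either way, we will accept only a preparation that retains its band and the required binding.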